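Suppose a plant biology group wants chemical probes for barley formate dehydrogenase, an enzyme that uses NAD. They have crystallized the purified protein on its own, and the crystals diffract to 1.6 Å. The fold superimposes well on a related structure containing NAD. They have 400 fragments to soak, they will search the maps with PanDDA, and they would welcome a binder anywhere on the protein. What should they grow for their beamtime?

They should grow crystals with saturating NAD. I know the empty enzyme seems to offer more pockets, but think about what PanDDA does. It flags density that departs from the average over many crystals. Without the cofactor, the loops that grip it may settle differently in every crystal, and false events can then bury the real ones. Sharp diffraction and a matching fold cannot exclude that.

So look at those loops for gaps, weak density and high B-factors. If NAD orders them, or you cannot tell, add it before setting drops, starting at 5 mM. Occupancy is L/(L + Kd), with L the free NAD in the drop, and you want more than 95%. Leave out formate and inhibitors. You give up the NAD pocket, but its ligands would probably be unselective anyway.

This advice rests on limited experience, so test it. Check that NAD survives a mock soak, then run about 40 solvent-only crystals and a few fragment soaks through PanDDA with a complete model. Reserve apo crystals for targeting the cofactor pocket, or for when their own pilot is clean.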